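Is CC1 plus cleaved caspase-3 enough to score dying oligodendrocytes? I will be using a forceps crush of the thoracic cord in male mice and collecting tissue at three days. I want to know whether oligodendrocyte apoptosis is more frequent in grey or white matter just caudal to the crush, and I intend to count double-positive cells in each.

Check the grey matter first, or you could score dying neurons as oligodendrocytes. Neurons there give a CC1 signal 24 hours after moderate thoracic contusion in female mice, 0.5 to 1 mm rostral to the epicenter. Your model, sex, timing and position fall outside what has been established, and a clean sham cannot answer for injured tissue.

Co-stain crushed and sham cord at your chosen day and distance with CC1 and guinea pig anti-NeuN. Damaged neurons may lose NeuN, so recognise them by their large bodies and pale nuclei as well. Run adjacent sections lacking only CC1, with identical secondaries and exposure.

CC1 passes if it spares neurons, labels small glia clearly and leaves an empty channel when omitted. If neurons stain, adding a non-mouse SOX10 antibody and requiring both markers should screen them out. Any signal left after omission limits you to saying "oligodendrocyte lineage", as precursors express SOX10 too.

Without a pass or independent confirmation, call the grey matter cells unresolved and report oligodendrocyte apoptosis for white matter only, backed by an injured no-primary slide.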